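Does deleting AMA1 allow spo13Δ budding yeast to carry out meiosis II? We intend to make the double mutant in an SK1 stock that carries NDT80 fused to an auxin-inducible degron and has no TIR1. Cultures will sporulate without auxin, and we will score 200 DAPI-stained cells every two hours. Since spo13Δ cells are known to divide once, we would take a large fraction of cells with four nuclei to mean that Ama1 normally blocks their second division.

The degron on Ndt80 is a third mutation in this strain. Even without auxin or TIR1, it lowers the protein about tenfold. The necessary controls follow from what each count contains.

1. Write the fraction of cells dividing twice as F(t, a), with every strain lacking SPO13. Set t to 1 when Ndt80 is tagged and a to 1 when AMA1 is deleted, and to 0 otherwise.

2. The planned comparison is F(1,1) − F(0,0). It changes two things at once and expands to [F(1,1) − F(1,0)] + [F(1,0) − F(0,0)].

3. The second bracket is the effect of the tag alone. Expect it to be about one half. A tagged wild type would give no warning, because otherwise normal cells barely change.

4. The first bracket is the effect of the deletion in tagged cells. Expect it to be positive, since most tagged double mutants divide twice. It is valid for that background only, because sharing a tag does not remove its interaction with the deletion.

5. The question actually concerns F(0,1) − F(0,0), which neither bracket supplies. Build spo13Δ and spo13Δ ama1Δ with untagged NDT80, and score them beside the tagged pair. This is the essential step. Expect both untagged strains to divide once.

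6. Nuclear counts do not show protein abundance, so blot uninduced tagged and untagged cells at matched meiotic stages. Probe for Ndt80 itself, as an anti-tag antibody cannot see the reference.

7. Low abundance is the likely cause of the rescue. To test that, raise tagged Ndt80 to the normal level. Loss of rescue would support dosage, while continued rescue would point toward altered activity.

Use F(0,1) − F(0,0) to answer the original question. With both untagged strains dividing once, conclude that deleting AMA1 does not rescue on its own, and describe the increase in tagged cells as enhancement of the tag's suppression.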